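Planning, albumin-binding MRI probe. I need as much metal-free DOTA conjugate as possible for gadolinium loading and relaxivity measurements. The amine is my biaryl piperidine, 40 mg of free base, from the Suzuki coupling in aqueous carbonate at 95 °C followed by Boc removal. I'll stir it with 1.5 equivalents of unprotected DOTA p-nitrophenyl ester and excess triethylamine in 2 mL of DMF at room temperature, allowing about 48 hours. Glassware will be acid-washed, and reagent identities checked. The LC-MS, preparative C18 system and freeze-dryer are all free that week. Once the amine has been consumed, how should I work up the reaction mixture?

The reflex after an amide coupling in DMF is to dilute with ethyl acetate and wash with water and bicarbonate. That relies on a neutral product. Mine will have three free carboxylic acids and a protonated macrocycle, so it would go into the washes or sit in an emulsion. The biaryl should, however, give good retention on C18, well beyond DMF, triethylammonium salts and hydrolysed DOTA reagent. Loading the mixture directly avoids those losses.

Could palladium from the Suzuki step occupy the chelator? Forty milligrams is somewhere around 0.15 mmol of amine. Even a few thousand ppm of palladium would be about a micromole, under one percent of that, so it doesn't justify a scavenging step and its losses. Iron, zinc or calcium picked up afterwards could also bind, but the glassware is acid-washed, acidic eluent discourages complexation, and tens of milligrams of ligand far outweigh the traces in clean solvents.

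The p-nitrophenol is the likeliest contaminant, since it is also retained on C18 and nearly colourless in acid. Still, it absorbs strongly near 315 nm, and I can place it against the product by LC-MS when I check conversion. But will all the coupled amine be present as the free ligand? Its three unprotected acids spend two days beside active ester, so I can't assume they stay unchanged. What happens to them isn't predictable on paper. Limited experimental evidence suggests that some conjugate can carry one to three extra p-nitrophenyl groups, of uncertain origin, which come off on warming. Purifying at once risks discarding that product as impurities.

Once the amine is gone, I'll search the LC-MS for later peaks at the product mass plus multiples of 121. If they are there, I'll stir the still-basic mixture at 70 °C for 3 hours, which my biaryl should tolerate, and confirm that they have disappeared. Only then will I cool, concentrate, purify on C18 in water and acetonitrile with 0.1% TFA, and freeze-dry.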